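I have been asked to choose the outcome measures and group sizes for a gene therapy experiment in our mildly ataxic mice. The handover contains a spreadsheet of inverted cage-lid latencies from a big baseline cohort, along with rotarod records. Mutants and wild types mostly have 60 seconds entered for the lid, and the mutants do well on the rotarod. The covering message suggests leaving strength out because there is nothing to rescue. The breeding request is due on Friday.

What catches my eye is that column of 60s, with no record of what the mice did during the minute. A healthy mouse may have spent it climbing, while a mutant stayed motionless with its heels over the bars and its tail coiled around one. Even a large deficit could disappear that way, whatever the cohort size. Good rotarod scores do not exclude impairment either. I could end up discarding something the therapy might rescue, so I need a pilot before I fix endpoints or numbers.

First, I will film some mice of each genotype on the lid, keeping paws and tails visible, and score moving time, hooking and wrapping. This compensation has only qualitative support from one line, so I want to see whether ours does it.

With so many animals at the cutoff, I need the harder task regardless. I will clamp a 3 mm metal rod, about 90 cm long, between uprights around 60 cm over foam. Each mouse will grasp it and be released for three trials, capped at 60 seconds each. I will log time to fall, whether the hind paws come up, whether the mouse travels, and whether it gets to an upright. Getting there counts as success, or my fastest escapers would look weak.

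I will keep the trials separate in the analysis, because a gap may widen as controls learn. Welch's test will handle unequal spread, unless successes are frequent enough to need censoring. Most practiced controls should manage the task, and short times should correspond to visible struggling or dangling. I will cross-check against beam foot slips.

If the rod separates the genotypes, I will size the therapy groups from its variability and the smallest rescue worth detecting. I will call the endpoint rod performance, since ataxia and poor trunk control could also cause falls.

If the pilot cannot happen by Friday, I will include both tests, mark the numbers as provisional, and state that baseline strength is still unknown.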